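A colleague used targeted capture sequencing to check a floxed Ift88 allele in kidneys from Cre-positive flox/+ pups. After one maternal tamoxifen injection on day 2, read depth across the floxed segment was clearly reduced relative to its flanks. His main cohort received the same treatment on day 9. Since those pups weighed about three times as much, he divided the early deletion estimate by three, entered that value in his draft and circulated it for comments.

The day 9 value needs to be replaced with a measurement. When tamoxifen arrives through milk, measured kidney deletion can decline so steeply with age that a weight correction overshoots by as much as tenfold or more. The reason is unknown, and the evidence comes from a different gene, so Ift88 needs its own calibration.

Plan around 1% deletion for the older litters. In heterozygotes, that removes only half a percent of the segment's coverage, which ordinary capture variation will swamp. Excised circles can also contribute reads, so even the early estimate may be low.

I recommend a digital PCR assay across the recombined junction, calibrated on known mixtures and applied to both induction ages. Include uninduced kidneys and sample several litters. Calculate percent deletion as 200 times the junction concentration divided by the concentration of a flanking sequence present on both alleles. Combine wells to reach at least 100 junction positives, giving roughly 10% counting error. Until then, the draft should not attribute any milder late phenotype to kidney maturity.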